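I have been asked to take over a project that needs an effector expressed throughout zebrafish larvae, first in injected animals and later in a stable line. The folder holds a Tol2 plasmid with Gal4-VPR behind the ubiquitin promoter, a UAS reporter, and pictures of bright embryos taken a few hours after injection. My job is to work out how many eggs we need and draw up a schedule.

What stands out is Gal4's DNA-binding domain on a ubiquitous promoter in an integrating vector. That means sustained expression everywhere, and at 15 pg of plasmid I should expect almost nothing alive by day five. The early pictures cannot reassure me, because Gal4-VPR and the much better tolerated QF-VPR activate reporters similarly in the first hours.

I will therefore rebuild with QF-VPR and QUAS. The original QF owed its toxicity largely to a middle domain that this version lacks. Softening the activator to KalTA4 may not help, since it keeps Gal4's DNA-binding domain. If we are tied to Gal4, I can test much lower doses, an inducible or tissue-specific promoter, or mRNA for early readouts, changing any comparison group alike. I know of no safe ubiquitous dose.

The ranking rests mainly on one laboratory's work, so I need my own thresholds. I will inject 1, 3, 7.5 and 15 pg into about 100 embryos per condition across three clutches, and score normal, deformed and dead larvae through day five. Each mix gets 25 pg of transposase mRNA, because Gal4-VPR plasmid looks harmless without it. My controls will be transposase alone and a frameshifted driver with transposase. If both are harmless, I can attribute the losses to the expressed protein.

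Only then can I count eggs. I will divide the larvae needed by the fraction of injected embryos that end up healthy and reporter-positive, then add a margin. A fraction near zero means redesigning, as the rare survivors probably express little driver.

For the line, I prefer heat-shock control, starting with one hour at 37°C from day two. Even QF-VPR is toxic at high doses, and ubiquitous founders can be scarce and weak. Finally, I will check reporter brightness and the effector's action in both survivors and offspring.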